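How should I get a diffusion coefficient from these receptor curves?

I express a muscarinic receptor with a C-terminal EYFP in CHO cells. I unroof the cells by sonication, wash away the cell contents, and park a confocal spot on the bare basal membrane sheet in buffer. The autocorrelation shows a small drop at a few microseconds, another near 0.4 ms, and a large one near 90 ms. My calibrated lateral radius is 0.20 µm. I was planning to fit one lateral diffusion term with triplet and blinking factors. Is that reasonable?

Yes, that model suits your sample. A decay approaching a millisecond needs more thought in intact cells, where the focus includes cytoplasm and tagged receptor on mobile internal membranes can produce it. Calling that motion blinking would overstate both the dark fraction and the surface count. You have washed the cell contents away, however, and only buffer lies above the sheet. There is no intracellular pool to model, and EYFP is known to flicker on your timescale.

You can proceed as planned.

1. Inspect the intensity traces and discard those with drift, strong bleaching, or isolated bright spikes. Record for at least several hundred times the slow decay time, which makes about a minute per trace sensible.

2. Fit G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[1 − B + B·exp(−τ/τB)]/(1 + τ/τD) + G∞. Here N is the apparent number of particles, T and B are the triplet and blinking fractions, and G∞ is the baseline.

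3. Use starting values of about 5 µs for τT, 0.4 ms for τB, and 90 ms for τD. Weight the points by their standard errors from repeated recordings.

4. Plot the weighted residuals against lag time and check that they scatter around zero without long runs on either side.

5. Calculate D = w₀²/(4τD). If the fit returns 90 ms, your radius gives 0.04/(4 × 0.09), or about 0.11 µm²/s.

6. Repeat on several sheets from independent preparations, staying away from torn edges, and report the spread between sheets.

An extra three-dimensional diffusion term would have no physical source here and would only compete with the blinking parameters. Describe your result as lateral diffusion in isolated membrane sheets, since unroofing can disturb the cytoskeleton and change mobility relative to living cells.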